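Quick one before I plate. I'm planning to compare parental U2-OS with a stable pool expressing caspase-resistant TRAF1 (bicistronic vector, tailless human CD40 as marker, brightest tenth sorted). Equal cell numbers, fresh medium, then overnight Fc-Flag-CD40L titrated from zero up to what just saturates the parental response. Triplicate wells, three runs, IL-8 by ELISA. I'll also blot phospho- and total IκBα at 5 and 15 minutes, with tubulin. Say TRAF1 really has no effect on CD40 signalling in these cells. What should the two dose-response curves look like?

The curves should coincide only if everything else that distinguishes the pool from its parent is neutral. Transfection and sorting can shift IL-8 output somewhat, although using a pool averages out most clonal peculiarities. The larger difference is the marker, which is the very receptor being stimulated, minus its signalling tail.

Tailless CD40 still binds CD40L but cannot recruit TRAFs. It can compete for ligand and, more importantly, enter ligand-induced clusters alongside endogenous CD40, diluting the tails that must come together to signal. This would be minor if the marker were scarce relative to the native receptor. Here, however, it is vector-driven and the brightest tenth was selected, so it probably outnumbers endogenous CD40 considerably. Equal cell numbers and fresh medium do not cancel that difference.

The dose range offers little protection. It ends where the parental response just saturates, leaving no excess to cover ligand captured by the marker. The extent of depletion depends on medium volume and receptor number, but mixed, poorly signalling clusters would persist even with plentiful ligand. The blots share the problem, since interference at the receptor acts upstream of IκBα.

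Even with TRAF1 doing nothing, the parental cells should give a rising, saturating curve, while the pool's curve should lie below it, probably shifted rightward and possibly almost flat over this range. IκBα phosphorylation and loss should also be weaker at 5 and 15 minutes, convincingly mimicking inhibition by TRAF1. Before plating, the better course is to remake the pool with an unrelated marker such as GFP, compare it with a matched marker-only pool, and confirm similar surface CD40. A tailless-CD40-only pool sorted to equal brightness would reveal the artefact, but might leave too little response to test TRAF1.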